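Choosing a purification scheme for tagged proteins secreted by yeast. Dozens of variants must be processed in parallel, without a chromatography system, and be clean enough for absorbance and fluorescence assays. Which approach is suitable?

I'd use batch affinity capture in 96-well filter plates, followed by plate desalting. If you can still choose the tag, use Twin-Strep with Strep-Tactin XT. Nickel is cheaper, but often carries over yeast culture pigments that absorb and fluoresce, even when the gel looks clean. Pigment bound to the protein itself may follow either tag.

Grow 2 to 4 mL cultures in 24-well deep plates, using buffered minimal medium if expression allows. Spin out the cells, adjust to pH 8 and clarify again. Mix with 25 to 50 µL of resin for an hour, transfer to the filter plate and wash five times by gentle centrifugation. Elute with 50 mM biotin in two or three 100 µL portions, allowing ten minutes each, then spin-desalt into assay buffer.

If the variants are already His-tagged, use a strip-resistant resin such as Ni Sepharose excel, wash with 10 to 20 mM imidazole and elute with 300 to 500 mM. For yellow Pichia preps, try releasing the pigment before elution with 20 resin volumes of 1% LDAO detergent, then 30 without. This is unproven beyond nanobodies, so compare activity with and without it. Add an ion exchange plate step if colour persists, because desalting won't remove bound pigment. Magnetic beads are handier for volumes below about 1 mL, and Protein A is best for Fc fusions.

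Pilot a few variants first, checking a gel and a 250 to 600 nm spectrum. Include an empty-vector culture on every plate to measure background, plus a reference variant to track recovery.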